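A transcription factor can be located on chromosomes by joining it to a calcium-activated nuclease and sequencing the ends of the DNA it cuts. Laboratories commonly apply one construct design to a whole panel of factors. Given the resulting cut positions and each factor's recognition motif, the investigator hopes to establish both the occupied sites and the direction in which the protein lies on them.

Build the common construct with a mostly hydrophilic linker of about 33 residues, letting an internal 3×FLAG epitope supply most of that length. Although an eight-residue linker seems more precise, it may leave the pattern unchanged or eliminate cleavage, probably when the tagged end stands far from DNA. This default rests on limited yeast evidence, so compare any shorter design with it factor by factor.

Pursue direction through the attachment point. Choose the terminus nearest the bound DNA, and consider the opposite end if both flanks are cut. One-sided cleavage indicates orientation, whereas symmetric cleavage leaves the question open.

Identify sites from a digest stopped about 30 seconds after calcium addition. Multiply end counts by genome size divided by mapped fragments, subtract a free nuclear nuclease profile treated identically, and verify enrichment at known sites. Then average 100 bp windows around strong motifs (p < 0.001), aligned by strand. Late peaks with poor motifs require independent confirmation, since they may be nonspecific cuts near real sites.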